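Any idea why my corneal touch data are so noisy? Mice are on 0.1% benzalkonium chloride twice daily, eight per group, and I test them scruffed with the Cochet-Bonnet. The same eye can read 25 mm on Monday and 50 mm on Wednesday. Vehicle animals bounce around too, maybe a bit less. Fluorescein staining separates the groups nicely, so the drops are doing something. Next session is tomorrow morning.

My bet is the scruff, since your vehicle mice vary too. Grip tension pulls on the lids, and stress changes blinking. For tomorrow:

1. Allow 30 minutes in the room, then test before dosing or fluorescein, at a fixed interval after the last drop.
2. Use one handler and a grip that leaves the lids slack.
3. Replace kinked nylon and record humidity, which changes its stiffness.
4. Touch the central cornea perpendicularly to a barely visible bend, avoiding whiskers and lashes.
5. Shorten from 60 mm in 5 mm steps until three of five touches, ten seconds apart, produce blinks.

Retest four vehicle mice an hour later, blinded and filmed. Differences above 5 to 10 mm suggest technique. If those persist, habituate for several days and average two sessions, or count wipes after hypertonic saline.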